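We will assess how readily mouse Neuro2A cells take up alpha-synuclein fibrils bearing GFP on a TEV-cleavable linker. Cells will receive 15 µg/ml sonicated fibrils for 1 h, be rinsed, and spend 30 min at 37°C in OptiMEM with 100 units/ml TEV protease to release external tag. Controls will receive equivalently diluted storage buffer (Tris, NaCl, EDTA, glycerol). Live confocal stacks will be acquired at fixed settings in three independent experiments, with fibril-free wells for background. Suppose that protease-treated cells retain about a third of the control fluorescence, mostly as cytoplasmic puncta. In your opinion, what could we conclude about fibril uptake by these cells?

Your two groups differ essentially only in the protease, since the buffer matches the glycerol and EDTA, and both get the same 30 minutes to continue internalising fibrils. Could the enzyme itself injure the cells? TEV recognises a specific seven-residue sequence and stays largely outside them, so brief exposure is unlikely to cause the extensive damage needed to explain a two-thirds loss of signal. It is also added after the main uptake period.

What does not fully cancel is the relationship between fluorescence and fibril quantity. GFP dims in acidic endosomes while surface GFP stays bright, which understates the internal share. Conversely, linkers buried in surface clumps could escape cleavage and overstate it. These effects could shift the fraction appreciably, but uncleaved surface material would lie along the cell outline, whereas your stacks show mostly cytoplasmic puncta.

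I would conclude that Neuro2A cells do internalise these fibrils within the 90 minutes, and that much of the cell-associated material remains on the surface. About a third of the fluorescence is protease-protected and mostly internal, so untreated cells would overstate the uptake signal roughly threefold. That is an approximate share of cell-associated signal rather than of the applied dose, and it does not establish endosomal escape or seeding.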